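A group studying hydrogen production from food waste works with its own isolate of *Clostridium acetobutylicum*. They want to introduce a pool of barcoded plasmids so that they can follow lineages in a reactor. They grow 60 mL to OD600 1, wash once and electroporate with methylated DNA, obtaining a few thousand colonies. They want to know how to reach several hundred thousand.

Each colony requires a cell that takes up DNA, survives and establishes the plasmid. Yield is therefore the number of cells pulsed multiplied by the fraction that succeed. Growing a denser culture raises the first term only severalfold, while the second can vary by orders of magnitude. Younger cells may take up DNA more readily, although that mechanism is untested.

It follows that you should choose density for competence and supply cell numbers through volume. Because biomass is roughly density times volume, harvesting at OD600 0.2 instead of 1 requires five times more culture. A second wash removes more residual medium.

1. Grow serial dilutions overnight in anaerobic 2×YTG at 37°C. Add 10 mL of one that is still growing vigorously to 310 mL of medium.
2. **Harvest at OD600 0.2–0.25.** Spin in six tubes at 5,000 × g for 10 minutes at 4°C.
3. Wash each pellet with 40 mL and then 15 mL of ice-cold anaerobic buffer (270 mM sucrose, 5 mM Na₂HPO₄, 5 mM NaH₂PO₄, pH 7.4), pooling into two tubes before the last spin.
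4. Resuspend in the culture volume divided by 200, here 1.6 mL. Add DMSO to 10%. Use immediately or store at −80°C, which the cells reportedly tolerate.
5. Chill 590 µL with at least 10 µg of Φ3T I-methylated plasmid for two minutes in a cold 4 mm cuvette. Pulse at 2.0 kV, 25 µF and infinite resistance.
6. Add 1 mL of warm 2×YTG, transfer into another 9 mL and recover for at least four hours at 37°C.
7. Pellet at room temperature, resuspend in 0.5 mL and plate tenfold dilutions selectively. Efficiency equals colonies ÷ (µg DNA × fraction of the transformation plated).

A thousandfold gain or more is possible, but results differ between laboratories and the individual changes have not been separated. For this isolate, compare several harvest densities at equal final cell concentration and recovery time, since division during recovery inflates counts without adding barcodes.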